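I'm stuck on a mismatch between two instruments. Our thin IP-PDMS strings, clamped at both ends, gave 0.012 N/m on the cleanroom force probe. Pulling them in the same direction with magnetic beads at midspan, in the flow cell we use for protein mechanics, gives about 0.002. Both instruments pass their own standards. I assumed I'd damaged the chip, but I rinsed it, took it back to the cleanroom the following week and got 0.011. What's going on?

My best bet is that both instruments are right, and the strings are softer in liquid than in air. Immersion alone can make slender IP-PDMS beams several times less stiff, enough to explain your gap. The mechanism is uncertain, but curing shrinkage may leave tension that slight swelling partly releases. Drying would restore it, which fits your 0.011.

Probe one string dry, after soaking in your flow cell buffer, and after drying again. Keep it submerged for the wet readings, recalibrate the probe in liquid, and follow it until it plateaus, probably within an hour. A reversible drop towards 0.002 settles it. Try plain water too, since surfactants may contribute.

If it stays stiff when wet, check these:

- The probe may push far enough to stretch and stiffen the string. Compare slopes over the same small displacement range.
- Bead clusters or a different magnet distance may give more force than you calibrated. Check single beads by Stokes drag at the string's position, allowing for nearby walls.

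If you can't probe wet, compare several string lengths using beads. Stiffness scales as 1/L when tension dominates and 1/L³ when bending does.

For protein work, calibrate after equilibration in the working buffer and at the working temperature, over the deflections you will use. Don't replace or rescale that calibration with a model that omits built-in tension, since even wet strings can be several times stiffer than it predicts. If you need less sensitivity to the medium, try cantilevers, whose free ends release axial stress.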